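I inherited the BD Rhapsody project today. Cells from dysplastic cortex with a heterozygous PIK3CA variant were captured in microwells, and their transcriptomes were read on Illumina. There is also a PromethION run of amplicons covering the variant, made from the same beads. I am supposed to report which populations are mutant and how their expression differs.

A molecule seen in both libraries has better evidence of being real, and that holds for microwells as for droplets. Cell labels plus consensus could leave me with too many mutants.

So alongside those permissive calls, I need strict ones, keeping only cell label and UMI combinations that Illumina recorded for PIK3CA. I'll name mutant populations from the strict calls. Since that sacrifices real molecules, I'll return to permissive calls just for expression within those populations. If microglia stay mutant, I'll request DNA genotyping before dropping them, because their status is contested.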